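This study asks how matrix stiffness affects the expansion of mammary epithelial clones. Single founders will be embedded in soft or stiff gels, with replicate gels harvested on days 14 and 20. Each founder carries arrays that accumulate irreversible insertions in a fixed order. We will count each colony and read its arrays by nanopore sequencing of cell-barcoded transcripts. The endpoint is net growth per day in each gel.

**Primary analysis.** Each colony's topology and node times will be sampled together in SciPhy, with array-specific editing rates, unequal insertion probabilities and the origin set to its harvest age T. We will report r, birth minus death, with its interval.

**Fallback.** Should computing run short, all colonies will receive UPGMA trees from order-aware distances, scaled by T/(root height), followed by a birth-death-sampling fit on fixed times. Those intervals will be labelled as excluding tree uncertainty. Early saturation or changing editing rates could invalidate this fallback.

**Excluded analysis.** We will not refit branch lengths under an editing model on fixed UPGMA topologies. Doing so can inflate growth beyond twofold, possibly because clustering mistakes force divisions too early, and could swamp any stiffness effect.

**Validation.** Sampling fractions will be estimated, because counted values can bias growth. Fixed-fraction runs will serve as sensitivity analyses. Since support for these choices is narrow, we will compare exp(rT) with each colony's count and ln(2)/r with established doubling times before contrasting gels.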